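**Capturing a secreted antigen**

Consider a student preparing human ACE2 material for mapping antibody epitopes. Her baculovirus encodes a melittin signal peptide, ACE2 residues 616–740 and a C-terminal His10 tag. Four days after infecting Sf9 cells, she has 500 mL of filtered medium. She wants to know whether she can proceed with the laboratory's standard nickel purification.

Nickel recovery depends on the tag surviving until harvest. The complete ACE2 ectodomain can remove its own C-terminal tag through its zinc carboxypeptidase activity, which is why binding reagents are made with T371W, at about 10 mg/L, rather than with EDTA, at 1 mg/L or less. Residues 616–740, however, lie outside the catalytic domain, so this fragment cannot digest itself and needs neither precaution. The student should proceed normally, loading a nickel resin compatible with her medium, washing with 20 mM imidazole and eluting with 300 mM.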